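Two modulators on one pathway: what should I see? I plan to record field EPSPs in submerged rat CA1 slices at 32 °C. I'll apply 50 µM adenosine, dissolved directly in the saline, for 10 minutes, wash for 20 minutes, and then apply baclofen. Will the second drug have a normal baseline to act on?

Best answer. Rundown from dialysis is the usual fear in long experiments, but your extracellular electrode dialyses nothing.

More relevant is that one drug gets a lengthy application before another is tested. That causes carry-over with lipophilic compounds, probably because tissue stores them. The cannabinoid WIN-55,212, for instance, washes out poorly after 10 minutes, so people who need it only to classify an input can use a 2-minute pulse with fast flow.

Such storage requires a drug that partitions into lipid. Adenosine is polar, as your recipe suggests, and cells also take it up and metabolise it. Expect a strong depression, recovery during the wash, and a fresh depression in baclofen. Keep the full 10 minutes and run the sequence as written.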